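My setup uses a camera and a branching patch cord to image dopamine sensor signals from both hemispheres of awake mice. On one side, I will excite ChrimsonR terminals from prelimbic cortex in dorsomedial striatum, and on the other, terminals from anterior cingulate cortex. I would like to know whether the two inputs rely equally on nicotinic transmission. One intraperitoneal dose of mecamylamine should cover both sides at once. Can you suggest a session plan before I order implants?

Order optofluid cannulas, which carry a drug channel alongside the fiber, and treat each recording site directly. An injection of even 10 mg/kg can spare dopamine released by optogenetic corticostriatal drive while cutting sensory responses substantially. Both inputs could then look equally independent of nicotinic receptors when neither is.

Test one side per session. Stimulate twice a minute for a baseline of about 7.5 minutes, then infuse freshly made, filtered mecamylamine (2 µg/µL in sterile saline) at 0.06 µL/min. Once 0.6 µL is in, repeat the stimuli. Give each site a matching saline day, and balance the order of sides and treatments.

Using peaks within two seconds of light onset, express the second recording as a percentage of the first, keeping both on a common scale. Then compare the drug-minus-saline difference between inputs within each mouse.

A sensitive response may drop by half or more, but that expectation rests on little evidence and may not fit both inputs. Because this concentration can also affect NMDA receptors, verify that each input still evokes cholinergic activity after infusion.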